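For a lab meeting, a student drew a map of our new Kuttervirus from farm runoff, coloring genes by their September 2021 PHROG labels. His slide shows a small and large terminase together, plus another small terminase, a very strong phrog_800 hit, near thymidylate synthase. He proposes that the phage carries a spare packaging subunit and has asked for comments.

The spare subunit is probably a misnamed enzyme. A strong hit confirms the family without validating its name. Here the role is already filled, the neighborhood suggests nucleotide metabolism, and Kuttervirus phrog_800 proteins match deoxynucleoside kinase structures. He should search this protein's profile against pdb70 and check that any kinase match covers most of it. If so, structure and context together outweigh the label. He should recolor it as a putative deoxynucleoside kinase, note the original name, release and evidence, and state that its activity is untested.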